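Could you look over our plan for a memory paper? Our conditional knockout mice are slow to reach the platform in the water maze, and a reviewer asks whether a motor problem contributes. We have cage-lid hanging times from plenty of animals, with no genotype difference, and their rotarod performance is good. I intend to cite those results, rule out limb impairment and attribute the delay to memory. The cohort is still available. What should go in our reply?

Hold off on excluding a motor contribution. Mice with considerable impairment can equal controls under a lid by barely moving, using their hind paws as hooks and winding their tails around the wire. Your large sample cannot correct that, and good rotarod performance can coexist with impairment too.

First, repeat the lid test on camera and compare those three behaviors between genotypes.

Second, and most important, let each mouse grasp a 3 mm metal rod spanning about 90 cm between posts, roughly 60 cm above soft bedding. Give three trials with a 60-second limit. Healthy mice usually bring their hind feet up and inch along, while impaired ones tend to dangle by their forelimbs. Record this alongside latency, and credit reaching a post as success.

Third, analyze trials individually, using Welch's test or censoring successes if there are many. Confirm that most controls succeed with practice, and cross-check with beam foot slips.

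If the knockouts struggle, tell the reviewer that they have a deficit in strength, coordination or trunk control, and that platform latency alone cannot establish memory loss.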